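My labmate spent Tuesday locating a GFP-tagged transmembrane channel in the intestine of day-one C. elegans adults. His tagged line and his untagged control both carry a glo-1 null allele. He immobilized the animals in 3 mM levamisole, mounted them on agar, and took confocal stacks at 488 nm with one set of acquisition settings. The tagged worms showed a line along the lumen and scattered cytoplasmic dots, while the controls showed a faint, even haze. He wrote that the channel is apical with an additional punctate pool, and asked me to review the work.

His preparation is appropriate, and his description stands. Green dots in an adult worm intestine usually deserve suspicion, because autofluorescent gut granules can hide or mimic a tagged compartment. Where that happens with a membrane-anchored reporter, briefly fixing the animals in 95°C water can nearly eliminate the granule signal while generally preserving the tag.

These animals are glo-1 nulls, which fail to form autofluorescent gut granules. His untagged control agrees with that, since it has no dots at the settings that reveal them in the tagged line. He can therefore attribute the dots to GFP. Heating would offer no benefit here, and it would round the lumen along which he is describing the signal.

I recommended that he continue with live mounts. He should subtract the mean haze measured in the controls, show both strains with the same display range, and score the same intestinal region in each animal. The figure legend should state the genetic background, as usual. If he wants to name the punctate compartment, he can next compare it with an endosomal marker.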